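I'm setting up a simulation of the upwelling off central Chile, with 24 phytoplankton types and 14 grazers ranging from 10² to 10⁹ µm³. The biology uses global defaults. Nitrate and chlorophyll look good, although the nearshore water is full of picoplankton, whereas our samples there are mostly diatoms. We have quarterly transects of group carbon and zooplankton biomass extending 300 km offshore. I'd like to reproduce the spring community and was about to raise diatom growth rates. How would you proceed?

Leave growth alone for now, and look at how grazing shuts down when food is scarce. If all 14 grazers use the same refuge, that is my first suspect. Picoplankton already win the competition for nutrients, and equal protection probably lets them hold too much biomass. Diatoms can end up the scarcest group while chlorophyll looks fine.

The change that matters most is making the feeding threshold grow with the grazer. Moving a common threshold up or down, substituting a common sigmoid or Ivlev factor, or broadening prey preferences is unlikely to bring diatoms back. Removing the refuge can leave one small type dominant and chlorophyll several times too high.

1. For every grazer, multiply each prey's biomass by its size preference and add the products to get F.
2. Assign T = a·V^0.27, where V is grazer volume in µm³ and T is in mmol C/m³. Begin at a = 0.012, so your thresholds run from about 0.04 to 3.
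3. Find the food available above the threshold, X = max(F − T, 0).
4. Set specific ingestion to gmax·X/(X + k)·(1 − exp(−ΛX)). Keep your maximum rate gmax and half-saturation constant k, and use Λ = 1 m³/mmol C. Split the intake by each prey's contribution to F.
5. Make a second run with a = 0.025 and a control with one threshold for all grazers. Freeze every other setting.
6. Compare each with your transects for inshore-to-offshore group carbon, seasonal succession and the ratio of zooplankton to phytoplankton carbon. Choose a on those grounds, and only then tune further.

The higher coefficient favors bigger plankton and may improve the carbon ratio, while the lower sits closer to the few feeding data available. The scaling has narrow modeling support and still needs experimental confirmation, so let your transects decide. You may lose some grazer types, and your largest diatoms may still vanish. Whether prey switching or different zooplankton mortality would also help remains open.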